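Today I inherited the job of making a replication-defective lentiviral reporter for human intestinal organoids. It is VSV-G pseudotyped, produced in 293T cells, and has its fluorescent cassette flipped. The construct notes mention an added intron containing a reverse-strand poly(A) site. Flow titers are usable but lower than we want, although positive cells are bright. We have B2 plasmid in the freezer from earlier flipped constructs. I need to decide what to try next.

The reflex would be to add B2, but that assumes two remedies for double-stranded RNA must beat one. My intron already truncates the opposing transcript, and in ecotropic γ-retroviral production, adding B2 to such a design can reduce output. I cannot assume that carries over to lentivirus, so I will omit it unless my own testing favors it.

First I will confirm that the backbone lacks splice sites around the packaging signal, which could compete, and the Rev response element, which exports unspliced RNA.

Then comes the envelope. VSV-G lets finished particles enter my producers. Having lost the intron, they could regenerate double-stranded RNA there. This explanation is tentative, but I can try limiting endosomal acidification with 20 nM bafilomycin A1 for three hours before the next-day medium change. I expect partial recovery at best.

Each additive gets its own three or more paired preps, with empty plasmid balancing any DNA difference. I will score wells under 20% fluorescent and compare positive fraction × cells plated ÷ mL applied.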